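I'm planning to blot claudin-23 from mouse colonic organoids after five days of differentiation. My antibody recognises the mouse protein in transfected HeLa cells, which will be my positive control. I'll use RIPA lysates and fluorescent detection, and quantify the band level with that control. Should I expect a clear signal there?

Species reactivity would be most people's concern, but your antibody already recognises the mouse protein.

I'd question making agreement with a control compulsory. A test built on well-behaved examples systematically rejects real ones that behave otherwise. People mapping drug binding sites often require excess drug to block a labelling probe, yet real sites can fail, possibly because the probe binds more tightly.

Your compulsory test is position. In human T84 cells, native claudin-23 runs near 130 kDa, probably as an SDS-stable oligomer, against 32 kDa after transfection into HeLa. Many claudins run as monomers, so for mouse organoids this is only a suspicion, but you could mistake displaced protein for none.

Leave the position open, since transfected cells cannot establish it. Image whole lanes from about 15 to 250 kDa, comparing equally differentiated control organoids with a knockout or two independent knockdowns. The real band should fall, along with junctional staining. Quantify that band wherever it lies.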